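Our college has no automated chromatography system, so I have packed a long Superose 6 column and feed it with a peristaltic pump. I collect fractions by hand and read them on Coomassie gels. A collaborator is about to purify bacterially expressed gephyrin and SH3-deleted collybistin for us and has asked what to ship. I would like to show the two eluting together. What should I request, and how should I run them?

Ask for two separate tubes of gephyrin, one of trimers and one of the higher oligomers near 1.2 MDa. Say so now, because your collaborator may otherwise discard the second as aggregate. Even with SH3 removed, collybistin will not stay with isolated trimers during gel filtration in plain buffer. You need the higher oligomers or brain lipids, and having both works best.

Order Folch fraction I too, and take up the dried lipid in buffer containing 1% dodecyl maltoside. Pair each gephyrin stock with collybistin, with and without lipid, at about 17 µM per component. Chill on ice for 30 minutes and spin. Elute in reducing Tris at pH 7.5 with 150 mM NaCl, adding 0.01% detergent for lipid runs.

Find your void volume beforehand and start collecting ahead of it, since the assembly behaves as if it exceeds 5 MDa. Score the share of each protein's staining that lands there, against each protein run alone with micelles. A slow column allows more time for dissociation, and I cannot vouch for yours, so try oligomers plus lipid first.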